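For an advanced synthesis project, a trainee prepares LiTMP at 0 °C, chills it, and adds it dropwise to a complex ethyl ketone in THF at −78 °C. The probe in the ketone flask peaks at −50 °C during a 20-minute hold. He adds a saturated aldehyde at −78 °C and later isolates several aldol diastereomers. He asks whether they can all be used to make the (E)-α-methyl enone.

**What would a hasty rejection of this batch get wrong?**

It would confuse the temperature used to make the base with the temperature of the enolate. Such ketones can give about 25% Z enone when LiTMP enolization goes above −30 °C. Here, no ketone was present at 0 °C, and the enolate never exceeded −50 °C, so that concern does not apply.

**How should he handle the diastereomers?**

He should combine them as usual. He can acetylate with 4 equivalents of acetic anhydride and 5 of DMAP in THF at 0 °C for 30 minutes, quench with pH 7 buffer, and purify. Overnight treatment with 35 equivalents of DBU in THF at room temperature, followed by the same quench and purification, should give predominantly E enone.

**How does he establish the product's geometry?**

Routine characterization is enough. He should integrate the β-vinyl signals in the crude proton spectrum, expecting E near δ 6.6 and normally downfield of any Z. An NOE between the α-methyl and γ-protons confirms the assignment.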